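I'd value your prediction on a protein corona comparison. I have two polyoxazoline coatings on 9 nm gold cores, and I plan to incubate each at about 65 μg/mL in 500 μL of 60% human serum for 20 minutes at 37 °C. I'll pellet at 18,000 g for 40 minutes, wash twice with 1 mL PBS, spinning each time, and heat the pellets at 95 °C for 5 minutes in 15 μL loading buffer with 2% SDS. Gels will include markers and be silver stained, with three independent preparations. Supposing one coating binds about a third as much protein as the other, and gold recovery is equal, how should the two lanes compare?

Your lanes will contain everything that survives the washes, so I would compare the corona with the background. You have about 33 μg of gold, giving roughly 11 cm² of core surface. A full protein monolayer would be a few micrograms, and a reasonably effective polyoxazoline coating might retain only tens to hundreds of nanograms.

Against that, you start with roughly 20 mg of serum protein. Leaving 20 μL behind at each spin carries about 0.3 μg through two washes. More importantly, serum aggregates and larger vesicles pellet at 18,000 g and pellet again with each wash, while hot SDS also strips protein from the tube wall. Together these could plausibly contribute a microgram or more, regardless of equal gold recovery. For illustration, coronas of 0.1 and 0.3 μg on a 1 μg background differ by only about 20%, which silver staining will not reliably resolve.

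I therefore expect similar lanes dominated by shared serum bands, with much less than a threefold difference. Run particle-free serum through the identical procedure, preclear the serum, and change tubes before elution. If that blank remains strong, separate the particles through a sucrose cushion or by size exclusion before comparing coatings.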